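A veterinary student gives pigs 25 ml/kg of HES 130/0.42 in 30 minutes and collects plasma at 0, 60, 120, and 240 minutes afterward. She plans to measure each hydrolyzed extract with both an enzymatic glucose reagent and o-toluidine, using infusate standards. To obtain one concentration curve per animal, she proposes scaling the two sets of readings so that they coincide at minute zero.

**Should the readings coincide at minute zero?**

No. Her minute zero follows half an hour of cleavage and elimination, during which most of the increase in hydroxyethyl substitution takes place. The enzyme detects only unsubstituted glucose, whereas o-toluidine detects both kinds. She should expect o-toluidine to be around 15–30% higher then and through minute 240. Scaling it down would build the enzymatic error into her whole curve.

**How can she tell a changed polymer from mismatched assays?**

She should add infusate to ice-cold blank plasma, process it immediately, and run both assays on the hydrolysate. Agreement there, together with disagreement after infusion, supports a real change in the starch.

**What should she report?**

She should report unscaled o-toluidine concentrations throughout, including the peak. She can also give substitution as 1 − U/T, using unsubstituted glucose U and total glucose T before conversion to HES. The step from infusate to minute zero should be tested separately from later drift. Because the expected gap comes from limited evidence on one product, her own paired readings take precedence.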